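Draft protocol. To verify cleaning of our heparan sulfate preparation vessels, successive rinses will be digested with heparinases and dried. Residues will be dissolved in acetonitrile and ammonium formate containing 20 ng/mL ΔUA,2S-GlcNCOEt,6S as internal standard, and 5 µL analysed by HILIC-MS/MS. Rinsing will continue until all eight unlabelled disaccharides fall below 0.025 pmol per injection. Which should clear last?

Comments. Each rinse carries less residue, but every vial receives the same dose of a compound closely resembling one target. Any signal that such an addition contributes survives all washing, and eventually becomes most of what is measured.

Here the addition is about 0.17 pmol, seven times your threshold, and it differs from ΔUA,2S-GlcNAc,6S by one CH₂. That disaccharide may therefore never seem to clear, and clean vessels would fail.

The internal standard can set the detection floor for its nearest relative, probably through an N-acetyl impurity, although the mechanism is unproven. Allow for a floor near 0.25 pmol, about ten times what suffices for the other seven. Before adopting the threshold:

1. Inject solvent blanks and replicate blanks containing only internal standard, ahead of concentrated standards, and extract all eight analytes' transitions.
2. Vary the spike. Background that scales with it comes from the standard.
3. Use the smallest spike giving precise areas, matched in rinses and calibrants.
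4. Establish each disaccharide's limit separately, and report anything indistinguishable from the spiked blank as not detected.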